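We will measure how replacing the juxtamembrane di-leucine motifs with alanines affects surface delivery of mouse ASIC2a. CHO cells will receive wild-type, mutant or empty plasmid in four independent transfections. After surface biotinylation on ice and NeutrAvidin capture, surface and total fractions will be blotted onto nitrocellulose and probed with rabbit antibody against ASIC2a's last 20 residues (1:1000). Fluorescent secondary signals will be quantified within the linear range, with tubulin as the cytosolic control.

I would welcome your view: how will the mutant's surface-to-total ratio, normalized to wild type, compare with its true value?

The normalized ratio is biased only if some step treats mutant and wild type differently, or adds background that distorts them unequally. Constant losses in labelling, capture or transfer cancel.

The antibody could recognize other CHO proteins. To matter, such a protein would have to migrate with ASIC2a and contribute an appreciable share of its signal. Transfected channel should be much more abundant than such background, and the empty-plasmid lanes reveal it directly in both fractions. Altered antibody binding is also unlikely, because the juxtamembrane motifs lie upstream of the last 20 residues. Even a change in affinity would affect the mutant's surface and total signals alike.

The usual biotinylation reagent reacts with extracellular amines. Replacing cytoplasmic leucines with alanines removes none of these, and the antibody's intracellular epitope is not labelled in intact cells. Ice arrests trafficking during labelling. Leaky cells or nonspecific sticking to the NeutrAvidin beads could bring internal channel into the surface fraction, but substantial leakage or carryover would show up as tubulin there.

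Lysis, elution and nitrocellulose transfer could discriminate between very different proteins, but these differ by only a few residues. A trafficking change may alter glycan maturation and hence mobility, so all specific ASIC2a bands should be included in each measurement. Fluorescence within the linear range then preserves their proportions, while dividing by total channel accounts for differences in expression.

The mutant's normalized surface-to-total ratio should therefore match its true value within ordinary experimental scatter, with no systematic distortion expected. With clean empty-plasmid lanes and negligible surface tubulin, a value above one means a larger fraction of mutant channel at the surface, and a value below one means a smaller fraction. This is a steady-state measure, reflecting both delivery and removal.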